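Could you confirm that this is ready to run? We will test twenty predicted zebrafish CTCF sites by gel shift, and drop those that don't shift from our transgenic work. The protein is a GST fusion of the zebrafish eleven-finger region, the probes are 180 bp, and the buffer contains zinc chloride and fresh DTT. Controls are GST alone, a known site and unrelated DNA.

People usually worry that zinc fingers will lose their metal or oxidise, and your buffer provides for both. My hesitation is that you will discard candidates on the word of an excised domain. Binding often draws on neighbouring components, which touch the partner or keep the binding surface in shape, so a piece tested alone can look misleadingly feeble. Immunologists meet this with mutant cytokines: one that binds an isolated receptor chain poorly can still bind cells well, probably because a second chain holds it.

Your finger region corresponds to that lone chain, and the cost would be good sites dropped. The fingers of Drosophila CTCF fail to shift some sites that the full-length protein binds, though nobody knows whether missing contacts or poorer folding is responsible. Zebrafish CTCF may differ, but your positive control can't tell you, since it could be a site that the fingers manage unaided.

So add one construct before starting. Make the full-length GST fusion, which for the fly protein is active from E. coli, and verify that it is intact. Run both constructs on the candidates at equal molarity, calculating picomoles as nanograms divided by mass in kDa. About 1.7 pmol is a reasonable start. Keep any site shifted only by the full-length protein, provided the controls are clean. Drop a site only when it resists a full-length titration that shifts your known site.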